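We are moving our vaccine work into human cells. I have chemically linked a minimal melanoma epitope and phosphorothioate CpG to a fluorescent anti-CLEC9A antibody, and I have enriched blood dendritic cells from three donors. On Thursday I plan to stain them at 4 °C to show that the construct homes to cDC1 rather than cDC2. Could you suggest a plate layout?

Give each component its own competition wells. Add unlabelled antibody (100 µg/ml), unlabelled epitope (15 µM) or non-stimulatory phosphorothioate oligonucleotide (5 µM), alone and mixed, 15 minutes before your construct or an equally loaded isotype.

Comparing subsets is insufficient because tethered minimal epitopes can stick to cold, receptor-negative dendritic cells, leaving signal despite receptor blockade. Oligonucleotides can stick independently. The peptide evidence concerns one epitope in mice, so yours may behave differently. Should free epitope lower the signal, try a longer peptide or a genetic antigen fusion and repeat the plate.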